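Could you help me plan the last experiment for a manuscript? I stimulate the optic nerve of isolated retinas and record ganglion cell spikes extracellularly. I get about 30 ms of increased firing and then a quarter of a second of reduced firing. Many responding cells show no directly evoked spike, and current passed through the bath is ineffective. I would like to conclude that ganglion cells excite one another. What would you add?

I would add 100 µM meclofenamic acid, tracking the same cells and analyzing the increase and reduction individually. Your present controls cannot distinguish input from neighbors from excitability changes induced by stimulating the nerve.

If the reduction disappears, this gap-junction blocker has taken effect. Should the increase persist, as I expect, drop the claim of mutual excitation and build your feedback argument on the reduction. Offer intrinsic excitability tentatively, because imperfect blockade, chemical excitation and efferents remain alternatives. My expectation has only modest backing, from salamander, so let your recordings decide.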